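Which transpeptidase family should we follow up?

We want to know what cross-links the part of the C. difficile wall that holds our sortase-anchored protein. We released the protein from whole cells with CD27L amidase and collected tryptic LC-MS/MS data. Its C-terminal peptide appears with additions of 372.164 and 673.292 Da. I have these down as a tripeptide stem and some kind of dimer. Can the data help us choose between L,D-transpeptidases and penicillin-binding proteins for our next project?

The usual approach is to start every amidase product at L-Ala and then deduce the cross-link, but that can misplace the very alanine your answer depends on. Stems released from intact C. difficile by CD27L can begin at D-Glu. Whether the lysin or the cell's hydrolases make that cut is unresolved.

Your monomer is therefore most likely a trimmed tetrapeptide, with D-Glu first, meso-diaminopimelate (mDAP) second and D-Ala last. Its formula equals the tripeptide's. Check for loss of Glu (129.043 Da) with Ala retained, giving y ions shifted by 243.122 Da. A true tripeptide should shed 71.037 and 200.080 Da.

The dimer fits two trimmed stems, of 372.164 and 301.127 Da, with just one alanine between them. A 4→3 link would use that alanine as its bridge. If it leaves as 89.048 Da, it occupies a C terminus, supporting a 3→3 link between the mDAP residues. Demand several agreeing ions, and exclude fragments from the protein's own residues.

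A 3→3 link would point toward L,D-transpeptidases, whereas penicillin-binding proteins make 4→3 links. The precursor masses alone cannot choose for you.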